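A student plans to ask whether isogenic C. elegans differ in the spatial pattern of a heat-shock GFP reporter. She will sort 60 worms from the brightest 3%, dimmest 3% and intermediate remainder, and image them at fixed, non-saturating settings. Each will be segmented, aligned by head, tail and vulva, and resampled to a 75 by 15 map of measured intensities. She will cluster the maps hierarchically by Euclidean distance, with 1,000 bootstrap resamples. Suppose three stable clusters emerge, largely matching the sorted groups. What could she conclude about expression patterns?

I start with what the distance actually measures. Each worm becomes 1,125 intensity values, and Euclidean distance adds up the squared differences between them. Alignment and resampling standardise body shape, but nothing here removes overall brightness. Two worms with exactly the same pattern, one three times brighter, will be far apart, while two dim worms with quite different patterns can be close together.

Would that be large enough to decide the clustering? Brightness would only need to vary more than the spatial residuals do, and she has deliberately sampled the top and bottom 3% of that very quantity. Those tails could easily differ severalfold, as a rough expectation, and the difference acts in the same direction across every expressing pixel. I would expect bright, intermediate and dim clusters even if all the worms shared one pattern. The bootstrap cannot help, because a strong brightness difference survives resampling very well.

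So I think of removing the scale. She could subtract background and divide each map by its mean, or use one minus the Pearson correlation as the distance. That brings a smaller risk: in the dimmest worms, noise and gut autofluorescence make up more of the signal and could look like a distinct pattern. Non-transgenic worms imaged at the same settings would show whether that matters.

From the result as described, she could conclude that the worms differ in overall reporter level, which largely confirms the sort. It would show neither that there are three spatial patterns nor that pattern is uniform. She should recluster the existing maps after normalisation, bootstrap again, and inspect each cluster's average normalised map. Stable differences, such as anterior versus posterior intestinal enrichment, particularly among worms of similar brightness, would then be evidence for distinct spatial patterns.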